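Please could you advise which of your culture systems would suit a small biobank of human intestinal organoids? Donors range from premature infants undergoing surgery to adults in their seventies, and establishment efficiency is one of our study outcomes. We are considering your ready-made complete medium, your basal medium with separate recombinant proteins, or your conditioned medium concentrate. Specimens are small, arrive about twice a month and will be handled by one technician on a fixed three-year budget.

We would suggest the basal medium with separate recombinant proteins. Premature and adult tissue may need different growth factor levels, so a fixed formulation could make a medium mismatch look like an age effect on establishment.

Pilot two or three Wnt levels on early specimens, ideally using a Wnt surrogate, then lock one recipe and your definition of success, such as reaching passage three and surviving thawing. Frozen single-use aliquots limit waste at two specimens a month.

Complete medium is better if technician time is tightest and efficiency under one standard condition answers your question. Conditioned concentrate is usually economical for expanding established lines, but batch variation could blur your outcome.

Whichever you choose, reserve one matrix lot and record gut region, diagnosis and time to processing, which can all confound age.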